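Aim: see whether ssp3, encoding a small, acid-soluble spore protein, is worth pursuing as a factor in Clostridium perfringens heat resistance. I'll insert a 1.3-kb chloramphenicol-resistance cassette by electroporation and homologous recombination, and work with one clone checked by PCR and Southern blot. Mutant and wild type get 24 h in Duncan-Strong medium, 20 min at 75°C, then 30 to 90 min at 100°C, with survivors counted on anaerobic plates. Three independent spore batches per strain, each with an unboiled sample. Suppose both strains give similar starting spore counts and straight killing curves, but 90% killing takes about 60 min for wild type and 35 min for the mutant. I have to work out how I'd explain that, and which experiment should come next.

I'll first check what the numbers mean. Decimal reduction times of 60 and 35 minutes give about 1.5 and 2.6 logs of killing at 90 minutes, so the mutant has roughly twelvefold fewer survivors. Similar starting counts argue against a gross sporulation or germination defect, and straight curves across three batches suggest a real shift in the whole spore population.

What bothers me most is that all three batches come from one clone. PCR and Southern blotting confirm the insertion, but they wouldn't reveal a point mutation elsewhere or altered expression of a neighbour. To mislead me, such a change would have to cut heat resistance by about 40% while leaving spore yield intact. A chance mutation doing that is possible but unlikely after one round of construction. An effect on neighbours is also possible, although these small genes are usually transcribed on their own. Against those alternatives, I have a direct mechanism: proteins of this family coat spore DNA and protect it from heat damage such as depurination. Losing one of several related proteins should give a partial defect, which is what I see.

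So my working explanation is that losing Ssp3 leaves the spore DNA less well protected, making the spores die about 1.7 times faster at 100°C. The gene is worth pursuing, though the data don't yet prove either the attribution or the DNA mechanism.

My next experiment would be complementation. I'd return ssp3 alone, under its own promoter, on a shuttle plasmid with a different marker such as erythromycin resistance. I'd compare that strain with mutant and wild type carrying empty vector, sporulated side by side, and check that the protein is restored in spore extracts. I expect the decimal reduction time to move back towards 60 minutes. If it stayed near 35 despite restored protein, I'd sequence the clone and examine the neighbouring genes.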